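Dear student,

A plant given a virus resistance gene can stay green and carry far less virus, yet curl its leaves almost as badly as an unprotected neighbor. Give it one overall severity score and the curling dominates, making a useful gene look feeble. Whenever things that respond differently share one number, what stays put obscures what moves.

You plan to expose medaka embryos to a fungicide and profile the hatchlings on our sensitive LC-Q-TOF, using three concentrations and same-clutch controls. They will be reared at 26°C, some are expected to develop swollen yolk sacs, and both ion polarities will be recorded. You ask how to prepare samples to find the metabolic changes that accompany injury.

A tube of thirty hatchlings would be your overall score. If the healthy-looking fish resemble controls, they will hide the swollen ones' response as curling hides the plant's improvement, and you would report a mild disturbance throughout. A botanist can go back and rescore the leaves, but you cannot unmix an extract.

In zebrafish at 96–120 hours, one larva can give as many quality-filtered features as ten. Labs report mixed results, and for medaka it is only my suspicion, so first compare one, two and ten hatchlings per tube. Unless singles clearly lose coverage or metabolites you need, make each replicate one fish, scored before freezing. Freeze-dry it, bead-mill it in 500 µL of 80% isopropanol, and analyze 8–12 per condition, swollen and normal alike. Pool only spare controls, as your technical reference.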